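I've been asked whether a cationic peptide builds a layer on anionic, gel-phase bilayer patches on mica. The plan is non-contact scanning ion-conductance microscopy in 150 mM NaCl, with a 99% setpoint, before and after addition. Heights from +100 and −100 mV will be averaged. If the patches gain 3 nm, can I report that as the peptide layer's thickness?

The obvious worry is squashing a soft coating, but the pipette won't touch it.

What bothers me is that the treatment changes two things, and my readout may sense both. A score with two inputs can climb when only the unwanted one moves. Protein interaction predictors can look excellent just by nominating proteins that bind themselves, which are easy hits, without getting better at finding partners.

My unwanted input is charge. The pipette approaches a strongly anionic surface more closely than a neutral one. If peptide neutralises the lipid, I'd expect the patches to rise even with little material added, and I'd overstate the coating. For peptides that is a suspicion, so it needs checking.

Averaging offers no protection, because pipette separation tops out around zero charge and decreases on both sides. I'll calculate h(−100) − h(+100) before and after addition instead. It tracks charge contrast nearly linearly, at about 5.8 mC/m² per nm, so a shift would flag the problem. Thickness needs matching charges across the step or a modelled separation correction, unless I change instruments. I'll book atomic force microscopy at about 100 pN for both conditions, and report a layer only if the gain appears there too.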